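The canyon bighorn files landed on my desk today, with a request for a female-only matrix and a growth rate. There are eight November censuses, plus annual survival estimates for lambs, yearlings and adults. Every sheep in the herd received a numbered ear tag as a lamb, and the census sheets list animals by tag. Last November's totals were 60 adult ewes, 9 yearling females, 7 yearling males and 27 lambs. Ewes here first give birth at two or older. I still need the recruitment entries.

My first question is who is in the ewe count. When observers age sheep by appearance, yearlings of both sexes can slip into it in unknown numbers. That would call for pooling all yearlings into the denominator and counting yearling females twice in the model. Here, though, each sighting is a tag number tied to a birth year. A yearling that looks like a ewe still goes down as a yearling, so I can use ordinary lambs per adult ewe.

I will start by totaling, for each November, the lambs and the females aged two or more. All those females belong in the denominator, whether or not they have a lamb, because my adult stage includes them all.

Next I calculate R = lambs / adult ewes. Last year gives 27 / 60 = 0.45. Taking half of the lambs as female makes that 0.225 daughters per adult ewe.

Then I need the timing right. The lambs counted next November belong to females that are adults next November, meaning this year's surviving yearlings and surviving adults. Calling the three survivals SL, SY and SA, my top row is [0, 0.5 × R × SY, 0.5 × R × SA], with R taken from the end of the interval. The first entry is zero because this year's lambs will only be yearlings, which neither have lambs nor appear in my denominator. The second row is [SL, 0, 0], and the third is [0, SY, SA]. Deaths between birth and November are already reflected in R, so I won't subtract them again.

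As a check, 0.225 × 60 gives 13.5 female lambs, exactly half of the 27 counted. Any lambs missed on census day would still pull the ratio down, so I will compare the sheets with later tag sightings.

After that I can build the seven annual matrices and report the dominant eigenvalue of their mean as the growth rate under average conditions.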